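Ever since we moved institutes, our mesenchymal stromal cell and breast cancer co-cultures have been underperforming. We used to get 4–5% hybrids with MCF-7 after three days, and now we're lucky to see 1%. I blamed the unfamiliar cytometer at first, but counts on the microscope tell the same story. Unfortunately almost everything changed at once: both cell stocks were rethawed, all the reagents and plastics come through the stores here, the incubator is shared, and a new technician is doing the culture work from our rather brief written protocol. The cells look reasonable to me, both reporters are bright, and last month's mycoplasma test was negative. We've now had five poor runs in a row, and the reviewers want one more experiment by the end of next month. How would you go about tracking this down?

My best bets are the new serum lot and the rethawed MSCs, followed by unwritten protocol details. Given the deadline, test them in parallel.

1. This week, have whoever got 4 to 5% run the assay alongside the technician with the same cells and reagents. Compare harvest confluence, trypsinization, counting, ratio and seeding density, since fusion depends heavily on contact.
2. In that run, compare current serum and plates with the old ones, swapping each separately and both together. Ask your former institute for leftovers, or test two or three serum lots.
3. Thaw the earliest MSCs now, ideally including another donor, plus early MCF-7s. Allow two passages, then cross fresh and current stocks. MSCs can look reasonable while nearing senescence, so compare doubling times.
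4. Check incubator temperature, CO2 and humidity independently, and put a duplicate plate in a quieter one. Repeat the mycoplasma test too.

Use replicate wells and record each population's final numbers, since MCF-7 overgrowth alone can lower the hybrid percentage. Include cells mixed just before acquisition to measure false double positives.

Confirm whatever restores fusion by week three and reserve that serum lot. Meanwhile, arrange a fallback run at your old institute. If you remain near 1% but clearly above background, scaling up with concurrent controls may still answer the reviewers, provided you report the lower baseline.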